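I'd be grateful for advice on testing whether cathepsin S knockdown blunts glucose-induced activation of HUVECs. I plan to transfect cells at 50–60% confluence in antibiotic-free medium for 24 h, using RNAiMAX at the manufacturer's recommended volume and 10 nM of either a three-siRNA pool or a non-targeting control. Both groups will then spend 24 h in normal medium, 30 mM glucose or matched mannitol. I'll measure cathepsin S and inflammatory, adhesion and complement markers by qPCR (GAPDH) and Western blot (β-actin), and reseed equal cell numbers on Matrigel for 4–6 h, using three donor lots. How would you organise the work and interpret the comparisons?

Inflammatory markers respond to many stresses, including lipid transfection and RNA sensing. These would obscure the result if they raised the baseline enough to leave little room for glucose induction. That is unlikely with 10 nM siRNA and a standard RNAiMAX dose, and the non-targeting arm shares the exposure. Sequence-specific off-target effects do not cancel, but pooling reduces them, and a positive result can be confirmed with two individual siRNAs.

The qPCR signal is a ratio to GAPDH, a glycolytic gene that might itself respond to glucose. It would need to shift by a full cycle to create or conceal a twofold change, whereas a smaller shift is likelier over 24 hours, and any shift shared by both siRNA groups cancels when their inductions are compared. Raw Ct values at equal RNA input and the actin-normalised blots provide adequate checks.

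Matrigel networks reflect cell number, viability, adhesion and movement. Reseeding equal numbers of viable cells for only 4–6 hours largely removes differences in growth, although the result describes network formation rather than inflammation itself. If cathepsin S played no part in the glucose response, knockdown might still shift baselines, but glucose would produce the same relative change in both groups.

The plan is sound as a two-by-three comparison. Run all six conditions together for each donor, with parallel wells for RNA, protein and Matrigel, using 24.5 mM mannitol if the basal glucose is 5.5 mM. Confirm cathepsin S depletion at glucose addition and at the 48-hour harvest. First establish that glucose raises the markers above both normal medium and mannitol in control cells, since any response shared with mannitol is osmotic. Then test the siRNA-by-medium interaction, paired by donor. A smaller glucose-versus-mannitol response after knockdown supports a contribution of cathepsin S to activation, whereas a proportional reduction in all three media indicates a basal effect.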